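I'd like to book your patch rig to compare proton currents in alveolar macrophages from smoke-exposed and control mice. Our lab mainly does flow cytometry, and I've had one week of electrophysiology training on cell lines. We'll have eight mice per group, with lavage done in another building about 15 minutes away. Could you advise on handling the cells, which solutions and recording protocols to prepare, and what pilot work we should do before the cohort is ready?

This is feasible, but book two or three weeks of supervised practice first, because macrophages are harder to seal than cell lines.

1. Lavage with cold, calcium-free PBS containing 0.5 mM EDTA, and transport in polypropylene on ice. Wash, plate sparsely on glass in medium for 30–60 minutes, and record within about four hours.
2. Prepare a pipette solution with 100 mM MES and 1 mM EGTA at pH 6.0, and baths with 100 mM HEPES and 1 mM CaCl2 at pH 7.0 and 7.5. Include 2 mM MgCl2 throughout, and bring each to about 300 mOsm with NMDG methanesulfonate.
3. Use 3–5 MΩ pipettes and wait five minutes after break-in. Hold at −60 mV and apply two-second steps to +80 mV in 20 mV increments, 20 seconds apart.
4. Check that tails reverse near −58 and −87 mV in the two baths, then finish with 100 µM zinc.
5. Pilot the whole routine, including transport, on three or four spare mice, ideally one smoke-exposed, since those cells may seal differently. Aim for four or five good cells per mouse.

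Stagger the cohort at one mouse per group per day, blinded, with a fixed interval since the last exposure. Compare pA/pF, since smoke can enlarge macrophages, and treat the mouse as your replicate. Save leftover cells for flow.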